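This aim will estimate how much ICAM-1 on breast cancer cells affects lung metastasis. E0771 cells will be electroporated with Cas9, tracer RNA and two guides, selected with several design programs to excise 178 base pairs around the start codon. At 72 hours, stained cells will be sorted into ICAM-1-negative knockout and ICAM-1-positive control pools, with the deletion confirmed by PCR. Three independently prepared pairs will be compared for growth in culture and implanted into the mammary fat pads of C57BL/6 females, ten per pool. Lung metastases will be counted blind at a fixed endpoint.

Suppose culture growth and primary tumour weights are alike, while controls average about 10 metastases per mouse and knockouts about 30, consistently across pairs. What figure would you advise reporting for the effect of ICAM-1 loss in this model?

I'll start with the cells as they leave the cuvette. Some have both alleles disrupted, some have one, and some escape editing. By 72 hours, turnover and division should have cleared much of the old ICAM-1, so the negative gate should collect mainly true knockouts, with PCR confirming the deletion. The positive gate could retain cells with one damaged allele or lingering protein. That would tend to shrink the contrast, but it would matter only if the controls ended up substantially short of ICAM-1. Cells selected for clear staining should mostly retain useful amounts, and restaining the expanded pools beside parental cells would confirm this. Antibody bound during sorting will be lost as they grow.

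Next I wonder whether editing or sorting changes other adhesion or immune molecules. Both pools experience the same electroporation, guides, stain and sorter, so general handling effects are shared. To triple metastasis, an off-target edit would have to be both potent and common in the knockout pool, which is unlikely with carefully chosen guides. Polyclonal pools and three independent preparations also make a chance clonal difference implausible. The pairs do share guides, so re-expression would add assurance, but I see no reason to discount the result.

From the fat pad, the cells must grow, leave, survive the circulation and form countable lung deposits. Similar primary weights mean that the knockouts do not simply have a larger source, and both groups get the same time. Very small deposits will be missed, while 10 to 30 lesions should be few enough to count without much merging.

I would report about a threefold increase in lung metastases with ICAM-1 loss, from roughly 10 to 30 per mouse, with a confidence interval that accounts for the three pairs. That is the net effect on detectable spontaneous metastases at this endpoint in E0771, without specifying which step is affected.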